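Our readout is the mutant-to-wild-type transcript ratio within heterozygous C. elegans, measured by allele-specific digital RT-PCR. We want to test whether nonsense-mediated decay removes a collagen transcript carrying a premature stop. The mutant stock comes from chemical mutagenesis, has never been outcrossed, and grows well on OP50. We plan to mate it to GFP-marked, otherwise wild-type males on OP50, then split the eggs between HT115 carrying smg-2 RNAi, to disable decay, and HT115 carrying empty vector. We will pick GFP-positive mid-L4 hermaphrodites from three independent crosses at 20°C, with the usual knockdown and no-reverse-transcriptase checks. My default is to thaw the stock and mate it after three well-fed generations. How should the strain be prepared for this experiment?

A mutagenised stock that has never been outcrossed may carry hundreds of background variants, so I need to work out whether any could mimic or hide a rise in the allele ratio after smg-2 RNAi.

The animals I measure are GFP-positive cross progeny, which excludes selfed homozygotes and makes the stock's variants heterozygous. Recessive defects in decay or RNAi should be complemented by the father. A dominant or maternal modifier could alter the size of the response, but it would be shared by both arms because the eggs are split, and the knockdown check would expose poor RNAi.

Linked variants could change transcription of the mutant allele or its detection. A twofold bias of that kind would apply on both smg-2 RNAi and empty vector, however, and cancel when I compare ratios. A few outcrosses would rarely remove such close variants anyway.

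Collagen expression swings sharply around moults, so timing could matter for total abundance. Here both alleles share the same cells and developmental clock, and both arms are picked at mid-L4. Both also eat HT115, so the change from OP50 cannot explain a difference between them.

Is feeding from hatching fast enough? I have roughly two days at 20°C, during which body volume grows by tens of times and dilutes inherited SMG-2. Cuticle collagen transcripts are made afresh in larval pulses, so I expect those measured at L4 to arise well after knockdown begins. Three fed generations give about ten days of recovery from thawing, and any lingering starvation effect is again shared by siblings.

Outcrossing would cost several weeks without removing a confound from this comparison. I'll thaw the stock, grow it for three well-fed generations on OP50 and mate it as planned.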